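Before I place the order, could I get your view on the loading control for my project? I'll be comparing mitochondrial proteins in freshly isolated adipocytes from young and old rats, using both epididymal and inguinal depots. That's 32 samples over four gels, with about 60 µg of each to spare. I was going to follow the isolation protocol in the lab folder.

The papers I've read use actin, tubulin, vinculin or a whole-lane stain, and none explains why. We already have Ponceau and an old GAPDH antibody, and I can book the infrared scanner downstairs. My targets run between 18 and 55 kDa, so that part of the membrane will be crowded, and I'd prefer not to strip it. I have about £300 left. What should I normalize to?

Normalize to total protein. Actin, tubulin and GAPDH overlap your targets and can vary with age or depot. I'd buy Revert 700 stain, which should fit your budget. Ponceau is a workable, less sensitive fallback.

1. Omit any BSA from your isolation protocol, including the digestion. It can persist through washes, inflating total protein and giving false bands near your largest targets. Check yield on one split sample first.

2. Check linearity with pooled lysate, then load around 10 to 15 µg.

3. Balance ages and depots across gels, with a pooled reference on each.

4. Stain and scan before blocking, using nitrocellulose or low-fluorescence PVDF. Detect targets at 800 nm.

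If you must keep BSA, wash thoroughly and use an antibody control. Vinculin (about 120 kDa) clears your targets, but check its stability against the stain, excluding the albumin band. To distinguish fewer mitochondria from altered composition, also measure citrate synthase or VDAC on a separate blot.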